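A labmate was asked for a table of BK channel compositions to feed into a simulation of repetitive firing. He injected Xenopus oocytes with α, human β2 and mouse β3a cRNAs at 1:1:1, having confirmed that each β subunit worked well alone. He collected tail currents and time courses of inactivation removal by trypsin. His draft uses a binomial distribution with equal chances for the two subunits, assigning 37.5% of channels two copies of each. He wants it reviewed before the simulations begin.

The table should wait, because equal injections do not give these subunits equal chances. In oocytes, human β2 outcompetes mouse β3a by roughly fourfold or more, so a 1:1 mix behaves essentially like β2. Good expression alone does not predict this, and onset kinetics cannot explain it, since β3a inactivates two to three times faster. Even a fourfold advantage would cut his two-plus-two class to about 15%.

He should rebuild the table as follows.

1. Prepare both cRNAs in parallel and keep to the same stocks and oocyte batch. Hold β2:α near 1:1, inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, and include each β alone.
2. Pulse inside-out patches with 0.05 mg/ml trypsin in zero calcium. Between pulses, step to +160 and then −160 mV in 10 µM calcium. Digest completely and divide steady current by its final value to get f(t).
3. Fit the controls with f = [1 − exp(−t/τ)]^n, looking for n near four. The β2 time constant, τ2, should be about seven times the β3a value, τ3. The test needs distinct rates.
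4. Write the effective β2 fraction as p = sQ2/(sQ2 + Q3), with Q2 and Q3 the injected amounts and s the β2 advantage.
5. Set a = exp(−t/τ2) and b = exp(−t/τ3). Fit random mixing, f = [1 − pa − (1 − p)b]^4, and segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4, each across all ratios with only s free. Inspect residuals at every ratio.
6. Confirm that slow tail amplitude curves against f, as mixing predicts. Record single channels near 1:8 for at least 40 sweeps. Immediate, reduced-conductance tail openings at frequencies between β2's zero and β3a's over 90% indicate coassembly.

If mixing holds with one s, the fraction carrying k β2 subunits is C(4,k)p^k(1 − p)^(4 − k). He should label these as model estimates, since a good fit does not prove independent assembly.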